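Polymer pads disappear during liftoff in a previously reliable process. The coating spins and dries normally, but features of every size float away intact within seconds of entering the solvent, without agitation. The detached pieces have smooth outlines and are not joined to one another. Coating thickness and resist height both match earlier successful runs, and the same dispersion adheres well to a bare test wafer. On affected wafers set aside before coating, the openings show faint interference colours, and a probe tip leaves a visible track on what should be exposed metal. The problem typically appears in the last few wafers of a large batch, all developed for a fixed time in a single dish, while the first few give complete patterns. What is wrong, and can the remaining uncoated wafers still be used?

The developer is becoming exhausted, leaving resist in the openings of the later wafers. The colours and probe track reveal that layer. Your pads sit on it and float away when it dissolves. The uncoated wafers should be recoverable, provided they have stayed under yellow light and have not been hard baked.

1. Redevelop one wafer in fresh developer, in 10 to 15 second steps, rinsing, drying and inspecting until the colours disappear and a probe leaves no track in a spare opening.
2. Check feature size and any undercut, since extra development enlarges both.
3. Descum in gentle oxygen plasma, starting around 50 W for 30 seconds, if the metal tolerates it. This alone is unlikely to clear a layer thick enough to show colour.
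4. Coat and lift off that wafer before committing the rest. Inspect each individually, as the last developed will probably need longest.

If the openings won't clear, or the wafers have seen white light, strip the resist and repeat the lithography. The metal should be unharmed.

For future batches, use a fresh portion of developer per wafer, or change the bath well before the count at which failures began. Keep the dish covered, since alkaline developers also weaken by absorbing carbon dioxide.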